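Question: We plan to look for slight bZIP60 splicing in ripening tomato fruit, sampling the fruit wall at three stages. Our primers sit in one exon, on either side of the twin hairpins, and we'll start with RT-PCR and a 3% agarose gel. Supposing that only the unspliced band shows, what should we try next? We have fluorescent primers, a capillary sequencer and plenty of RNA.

Best answer: The capillary instrument is a sensible next move, but you would be searching harder for a trace species in material that has already been through a reaction. Greater sensitivity reveals that reaction's side products along with anything real. Enzymologists face something similar when iron, supplied to help an oxygenase, gives them an isomer of its true product, probably by cleaving a fragile peroxide bond.

Your PCR could likewise do more than its assigned job. With Arabidopsis bZIP60, entirely unspliced template gives a small, repeatable peak at the spliced position, probably caused by the hairpins. I can't say that tomato does, but if so, your improved assay could announce splicing in fruit that has none.

When you switch, put replicate tomato genomic DNA reactions on the same run, with identical cycling and similar unspliced input. Subtract any spliced-size signal, and trust only samples more than three standard deviations above that background. Also run template dilutions, because conditions that expose the small peak may saturate the large one and inflate percentages. In that event, process a dilution series of spliced RNA like your samples and report background-corrected copies per microgram.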